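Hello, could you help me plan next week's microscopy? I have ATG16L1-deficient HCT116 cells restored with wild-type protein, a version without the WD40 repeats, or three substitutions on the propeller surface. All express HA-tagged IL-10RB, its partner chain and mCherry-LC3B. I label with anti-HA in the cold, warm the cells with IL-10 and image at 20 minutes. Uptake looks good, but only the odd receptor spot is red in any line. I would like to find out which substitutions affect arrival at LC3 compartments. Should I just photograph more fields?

More fields are unlikely to help much, because each receptor spot is probably red only for a moment. Slow its departure with bafilomycin A1. You might expect that drug to erase anything requiring WD40, as it does ionophore-induced lipidation, but here it exposes the domain's contribution.

On Monday, use just the wild-type and truncated lines. Give 75 nM for one or two hours, do your cold labelling with the drug included, and warm for 30 minutes with drug and 50 ng/ml IL-10. These are starting guesses from sparse evidence, so lengthen the pretreatment if necessary and keep the shortest one that convincingly splits the pair.

Then run all five lines, adding a well with bafilomycin but no cytokine. Record red receptor spots as a share of all receptor spots in each cell, and list the totals separately, since truncation reduces those too. Slide one channel sideways to gauge random hits on the extra autophagosomes. Report each substitution as (substitution − truncated)/(wild type − truncated), provided the reference pair still differs clearly.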